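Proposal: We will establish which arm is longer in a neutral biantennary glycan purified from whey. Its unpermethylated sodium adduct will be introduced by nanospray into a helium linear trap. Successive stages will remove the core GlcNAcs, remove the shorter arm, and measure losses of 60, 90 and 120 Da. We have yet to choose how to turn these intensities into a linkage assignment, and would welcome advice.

Review: Your diagnostic ion can be reached in more than one way. Intensity rules are learned from ions of a particular origin, and borrowing one across origins risks mistaking an effect of procedure for a feature of the molecule.

The rule you'd most likely borrow is 5:3.5:1 for 1→6. But if your short arm is the 3-arm, removing it last lifts the 90 Da loss into first place, an empirical effect with no known cause. You could report the wrong isomer, or a nonexistent mixture.

For your sequence, assign 1→6 at about 4 : 6±1 : 1±0.5, after checking that range with a standard on your instrument. Assign 1→3 only if the 90 Da loss dominates each other loss fivefold or more. Then repeat from the intact glycan, leaving the core until last, when a longer 6-arm should give about 5:3.5:1.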